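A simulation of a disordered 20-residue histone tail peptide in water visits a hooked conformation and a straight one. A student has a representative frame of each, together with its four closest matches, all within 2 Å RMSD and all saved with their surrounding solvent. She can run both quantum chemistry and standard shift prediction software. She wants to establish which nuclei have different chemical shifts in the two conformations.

Write the shift calculated for one frame as

δ = μ + b + g + w.

Here μ is the state's true mean, b is the method's bias, g reflects small variations in peptide geometry, and w reflects that frame's particular water arrangement. An experiment averages w away, but a snapshot preserves it.

Subtracting the state means cancels any shared b. The random terms remain, giving a variance within each state of roughly s² = var(g) + var(w), if they are independent. Separation is therefore measured by

S = |mean_A − mean_B| / √[(s_A² + s_B²)/2].

Equally wide Gaussians overlap by under 10% when their midpoint lies over 1.645 standard deviations from each mean, which requires S > 3.29.

Explicit waters reduce b for amide protons but introduce w, which five frames cannot adequately average. They thus improve a term that cancels while enlarging the denominator, potentially enough to lose most discriminating nuclei. A continuum alone removes w, and the procedure follows from this.

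1. Relax all ten structures with PM7 inside frozen first shells to preserve their shapes, then discard every water.
2. Apply UCBShift-X, SPARTA+ and PPM first. These also lack w and generally separate states no worse than DFT, though for fewer nuclei.
3. Compute GIAO shieldings using ωB97X-D3/cc-pVDZ and COSMO (ε = 78.4). If size demands it, give each residue a capped fragment including its neighbours within 4 Å.
4. Reference them as δ = σ(reference) − σ + δ(reference).
5. Evaluate S everywhere, because atom type does not foretell sensitivity. Expect a minority to pass, and prefer those on which methods agree.
6. Question amides that replace a solvent hydrogen bond with an internal one, since b may then differ between states.

A larger S does not establish greater accuracy, and outcomes elsewhere have been mixed. Check that w matters in your system by comparing s for several residues with and without their waters.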